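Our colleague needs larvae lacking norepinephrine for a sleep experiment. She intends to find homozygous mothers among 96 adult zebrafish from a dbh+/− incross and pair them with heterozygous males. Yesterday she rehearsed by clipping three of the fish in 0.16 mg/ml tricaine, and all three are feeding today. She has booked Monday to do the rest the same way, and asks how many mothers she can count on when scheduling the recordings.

The detail that matters is that her future mothers are adult dbh nulls, which often die after 0.16 mg/ml tricaine. The rehearsal offers little comfort, because the chance that it included no homozygote is (3/4)³, or about 42%.

Monday's entire session should run at 0.08 mg/ml, which these mutants survive. She should add 10 ml of buffered 4 mg/ml stock to 490 ml of system water and take one animal at a time. Each is ready when it has rolled over and ignores a light tail pinch, with its gill covers moving steadily. Slow induction is no reason to add stock. A fish that keeps responding should recover uncut pending veterinary advice. Clipped fish go directly into clean water under observation, with further checks that day and the next. Because the evidence is one laboratory's experience, she should genotype any that die.

With an even sex ratio, she can expect roughly 12 homozygous females, and half their larvae will be homozygous. She should hold some mothers in reserve, since homozygotes sometimes die during or soon after spawning.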